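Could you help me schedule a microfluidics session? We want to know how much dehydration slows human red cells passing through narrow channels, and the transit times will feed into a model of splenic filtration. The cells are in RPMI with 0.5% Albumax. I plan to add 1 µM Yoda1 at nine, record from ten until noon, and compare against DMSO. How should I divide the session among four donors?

Move the session, because at noon your cells will probably still be normally hydrated. This dose works within 30 minutes in saline containing 2 mM calcium, but needs roughly 6 hours in your medium. Stagger dosing so that you record each donor at 6 and 24 hours, with matched DMSO. That onset is approximate, so measure osmotic fragility at 0.5, 3, 6 and 24 hours, including a 30-minute saline positive control. Model slowing as dehydration only where the treated curve has moved to lower tonicity and pellet water has fallen.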